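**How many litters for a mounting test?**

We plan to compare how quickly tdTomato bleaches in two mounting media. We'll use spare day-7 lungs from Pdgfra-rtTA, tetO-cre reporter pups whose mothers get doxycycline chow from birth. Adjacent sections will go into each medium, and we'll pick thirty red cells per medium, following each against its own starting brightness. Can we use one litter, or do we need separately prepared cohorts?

**Best answer**

One litter is a reasonable start. Your induction may well leave many target cells unmarked, and that misleads whenever unmarked cells enter a denominator or a comparison group. With newborns, maternal chow reportedly labels inefficiently, probably because of poor transfer in milk. A lineage study would therefore inject the pups to avoid understating the lineage's contribution.

However, you measure only cells that are already red, each relative to itself. Once Cre has activated the reporter, its expression no longer depends on doxycycline, and dark neighbours never enter your calculation. Sparse labelling could lengthen the search but cannot favour either medium.

Use the spare lungs with the dosing unchanged. Split sections from each pup between the media, keep illumination identical, and compare bleaching rates within pups.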